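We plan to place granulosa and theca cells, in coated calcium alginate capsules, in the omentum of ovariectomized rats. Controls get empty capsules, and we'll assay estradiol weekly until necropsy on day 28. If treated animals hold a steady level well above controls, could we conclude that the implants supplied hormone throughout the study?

Estradiol from other tissues is the obvious objection, but your empty-capsule rats account for that background.

I also considered that your cells sit in a material that ages inside the body. A carrier may change slowly enough that early performance says little about later output. With capsules like yours, estradiol can start slipping around day 40-60, possibly through calcification, while progesterone holds and gonadotropins stay suppressed. Labs differ on this, so anyone claiming three months of function should check weekly through day 90.

To mislead you, though, that decline would have to fall within the period you describe, and go unmeasured. You stop on day 28, with direct readings all the way. So yes, draw that conclusion. Keep your calcium capsules, plot both groups by week, and report four weeks of sustained secretion.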